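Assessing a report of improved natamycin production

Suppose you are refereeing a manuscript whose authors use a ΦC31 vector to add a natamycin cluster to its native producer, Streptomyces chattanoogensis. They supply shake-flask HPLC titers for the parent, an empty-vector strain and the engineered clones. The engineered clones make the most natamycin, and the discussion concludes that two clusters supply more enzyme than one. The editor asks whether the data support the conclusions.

The data support improved production, but the engineered clones differ from both controls in two ways. They have more copies, and one copy has new chromosomal surroundings. In some Streptomyces, a relocated cluster alone can match two copies, while in others it merely restores the original titer. Laboratories report different outcomes, so the authors need to test their own strain.

The decisive request is a strain with one relocated copy. The authors should delete everything the construct carries from the native locus, confirm that production stops, and integrate the cluster cloned from that same parent. Since ΦC31 vectors can enter secondary sites, copy number and site need confirming by qPCR and junction PCR. Several independent empty-vector, relocated and two-copy clones should then be fermented beside the parent, and their titer distributions compared.

Dosage earns the credit if relocated clones match the empty-vector clones and two-copy clones do better. If relocated clones reach the two-copy level, one relocated copy suffices. An intermediate titer suggests that both contribute.

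Ask the authors either to add this experiment or to state only that the integrated cluster raised natamycin titer.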